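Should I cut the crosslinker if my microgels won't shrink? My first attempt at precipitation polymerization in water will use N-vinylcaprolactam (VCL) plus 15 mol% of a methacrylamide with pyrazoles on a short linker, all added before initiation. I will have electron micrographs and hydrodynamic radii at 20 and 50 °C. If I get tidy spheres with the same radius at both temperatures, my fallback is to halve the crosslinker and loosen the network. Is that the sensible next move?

An unchanged radius would point to spheres with no VCL in them, and loosening those would not help. This type of methacrylamide exceeds its feed share in aqueous batch VCL polymerizations, by up to about twofold, and at 15 mol% the worst outcome is pure comonomer. Those particles look perfectly tidy.

Find out what you have, even if it does shrink. Put a weighed, dialyzed, dry sample in deuterated chloroform with a known amount of benzyl benzoate and collect a proton NMR spectrum. If poly(VCL) peaks are absent, VCL was excluded. For a number, use a well-separated comonomer signal:

n = moles of standard × (comonomer integral per proton)/(standard integral per proton).

With sample mass m in grams, comonomer molar mass M and crosslinker neglected, VCL moles are v = (m − nM)/139.2. Compare n/(n + v) with 0.15.

A lower feed, or holding the comonomer back until 3 minutes after initiation, narrows the gap without closing it. If your value is high, leave the crosslinker alone and substitute BPMA-L, a long-spacer bis(pyrazolyl) methacrylate that gives the content you feed across 5–15 mol%.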